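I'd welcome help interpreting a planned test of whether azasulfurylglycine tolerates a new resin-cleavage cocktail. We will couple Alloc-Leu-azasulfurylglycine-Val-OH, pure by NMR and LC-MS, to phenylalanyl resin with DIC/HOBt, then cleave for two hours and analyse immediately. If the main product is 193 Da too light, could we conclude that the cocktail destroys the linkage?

Contaminated starting material would be most people's objection, but your analyses cover that. However, you assume that an earlier reactive step makes only what you intend, and preparation can itself introduce the oddity found later. A kinase used to prepare a peptide fusion for crystallography, for instance, probably can phosphorylate the linker too, which is then mistaken for the intended site.

Your preparative step is activation. It can attach mostly Alloc-Leu, omitting azasulfurylglycine (94 Da) and valine (99 Da). You would condemn the cocktail for a loss that preceded it.

Prevent this deletion by putting temporary Fmoc on the sulfonyl-bound hydrazide nitrogen, whose deprotonation probably starts it. React the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4), cleave the ester, couple and cap. Remove Fmoc with 20% piperidine, then compare your new and established cocktails on portions of that resin.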